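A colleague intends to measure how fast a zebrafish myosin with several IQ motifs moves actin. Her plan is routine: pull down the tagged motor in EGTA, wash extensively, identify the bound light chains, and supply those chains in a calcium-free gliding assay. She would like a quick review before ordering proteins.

Most people would order just the enriched chains. With truncated human myosin-19, that fails: heavily washed EGTA pulldowns enrich RLC12B but not calmodulin, yet full speed in EGTA requires added calmodulin, and extra RLC12B then slows movement. Whether her myosin behaves similarly isn't established.

She should run pulldowns in 1 mM EGTA and 1 mM calcium, each against an IQ-free control, keeping hits from either. Then she should compare one preparation's gliding in EGTA with and without calmodulin, starting at 4 µM. Good, equally fast movement lets her omit it. If calmodulin makes gliding faster and more uniform, she should include it.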